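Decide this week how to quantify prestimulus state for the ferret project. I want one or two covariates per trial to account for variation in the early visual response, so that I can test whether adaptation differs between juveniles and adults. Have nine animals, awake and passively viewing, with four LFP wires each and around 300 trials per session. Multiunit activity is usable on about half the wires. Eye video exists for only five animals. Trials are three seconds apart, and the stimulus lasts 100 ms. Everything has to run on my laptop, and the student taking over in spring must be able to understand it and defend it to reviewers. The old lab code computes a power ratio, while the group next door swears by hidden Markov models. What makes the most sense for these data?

I'll use two simple covariates: a log power ratio for synchronization, and the mean LFP voltage over the last 20 ms before onset for the ongoing fluctuation. Both work in all nine animals and are easy to defend. A hidden Markov model adds fitting choices and would only earn its place if I cared about discrete states and their durations.

- I'll start with 1 to 10 Hz over 30 to 80 Hz power from the last second, excluding mains noise and artifacts, and use the median across good wires. Voltage comes from the response wire. Both use only prestimulus samples, cut before filtering.
- I'll centre both within session, then fit a mixed model with age, repetition, their interaction and the covariates, allowing adaptation slopes to vary by animal. My sample size for age is nine.
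- State may itself change with age or repetition, so I'll report adaptation with and without adjustment.
- Pupil and multiunit activity will serve as checks where available.

This week I'll check the old code's bands against juvenile and adult spectra, then test prediction on held-out blocks in two animals of each age. Waking states can differ well above 10 Hz, so I'll also try wider numerators, up to 40 Hz, over 1 to 50 Hz power. That may not help in ferret visual cortex, so I'll switch only for a clear held-out gain. If voltage adds nothing, I'll keep just the ratio. Then I'll freeze the settings before testing age and write the student a one-page description.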